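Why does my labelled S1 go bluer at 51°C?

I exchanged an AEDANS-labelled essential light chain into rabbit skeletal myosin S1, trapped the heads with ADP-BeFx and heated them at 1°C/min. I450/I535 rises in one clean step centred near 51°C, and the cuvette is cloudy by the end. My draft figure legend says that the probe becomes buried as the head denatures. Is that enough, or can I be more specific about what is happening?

Best answer: Hold that legend until you have a spectrum of your labelled light chain by itself. AEDANS on this chain can emit about 5 nm further to the blue when free than when bound. Your step most likely reflects the chain coming off as the regulatory domain melts.

Put unheated free chain and labelled S1 in the same buffer, excite at 365 nm and compare I450/I535. A higher ratio for the free chain means release predicts the rise you saw. Identical spectra mean release alone won't explain it. Evidence for the direction is limited, so your own labelling site needs this check.

Then ramp the free chain, which should show no step. To deal with the cloudiness, rerun S1 with an equal mass of αB-crystallin. If clouding comes later but the step stays at 51°C, aggregation is an unlikely cause.

Finally, cool samples taken along the ramp, spin them at 140,000 g for 20 minutes and run a gel. Light chain remaining soluble after the heavy chain pellets would justify writing "probable dissociation".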